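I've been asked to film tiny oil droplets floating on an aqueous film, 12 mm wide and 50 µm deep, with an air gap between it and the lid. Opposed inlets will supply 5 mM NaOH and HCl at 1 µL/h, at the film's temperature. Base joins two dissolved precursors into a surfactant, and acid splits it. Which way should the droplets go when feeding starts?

My active agent arrives by way of something else, and delivery can have effects that get credited to the agent. In fly neurons, even a silencing RNA with no target can activate an energy sensor, possibly just by engaging the silencing machinery.

Here the delivery would have to stir the liquid. Molar feeds do that in millimetre layers, making paired vortices without surfactant, possibly through buoyancy. But mine are nearly as light as water and release little heat or salt. Buoyant speed also scales with depth cubed, so my film cuts it another 8,000-fold.

I expect droplets to move away from the base, where surface tension falls. I'll track them as usual and read that motion as Marangoni flow.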